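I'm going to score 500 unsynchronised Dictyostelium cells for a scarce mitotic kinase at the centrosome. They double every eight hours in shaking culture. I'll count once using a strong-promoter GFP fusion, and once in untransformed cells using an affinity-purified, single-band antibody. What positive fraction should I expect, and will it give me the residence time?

Best answer: You're reading location with one component in excess, which tends to mask normal differences. Abundant hepatitis B polymerase, for example, tends to make nuclear core-protein mutants look normally cytoplasmic, possibly by recruiting them into complexes.

Your fusion could mask the difference between stages and label nearly every cell. So could the antibody, if it also recognises a permanent protein of similar size. Yet a five-minute native visit would label only about 1%. Two high counts therefore wouldn't validate each other.

Get the time by filming an endogenous mNeonGreen knock-in with red tubulin, every 15 seconds. If it's weak, use a tandem tag and keep expression native. Then count that line: its positive fraction should roughly match the share of the cycle occupied.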